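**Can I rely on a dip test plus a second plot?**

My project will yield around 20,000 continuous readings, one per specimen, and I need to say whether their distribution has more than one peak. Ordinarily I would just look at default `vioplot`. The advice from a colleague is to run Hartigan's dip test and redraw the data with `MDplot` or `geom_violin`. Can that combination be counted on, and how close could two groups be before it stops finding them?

Yes, for large, equal Gaussian groups whose means are about 2.5 within-group standard deviations apart or more. The dip test starts detecting them at around that distance, and both `MDplot` and default `geom_violin` show the two peaks. Default `vioplot` gives you one bulge at that same distance, even with a sample like yours, so the gain is real.

The test is unreliable for closer modes, and below 2 standard deviations such groups have no second peak to find. The 2.5 figure isn't established for unequal or non-Gaussian groups, though the check is still worth its few seconds. If you expect those shapes, simulate them at your sample size to see what you could detect.

Keep the readings unrounded, run `diptest::dip.test(x)`, and then call `DataVisualizations::MDplot(x)`, ignoring tiny wiggles. Don't substitute a default histogram or bean plot, as either can invent peaks in flat data.

If p is small and you see clear peaks, report multimodality and name both functions. If neither finds anything, put "no evidence of multimodality" where you would have put "unimodal".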